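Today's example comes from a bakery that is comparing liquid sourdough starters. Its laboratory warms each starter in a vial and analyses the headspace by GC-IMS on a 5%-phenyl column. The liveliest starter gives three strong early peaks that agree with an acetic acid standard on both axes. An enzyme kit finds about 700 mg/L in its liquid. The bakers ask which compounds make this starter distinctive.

You may be ready to answer acetic acid, but the kit only tells us what is in the liquid. In fermented milk, that much acid can be invisible to IMS. Yeasts and bacteria also make ethyl acetate and diacetyl, and on certain setups the ester covers two acid positions while diacetyl covers a third. Laboratories do not all see this, and sourdough may behave differently from milk, so we check.

First, give acetic acid, ethyl acetate, diacetyl and ethanol a vial each, and map their peaks. Look for long ethanol tails near 1.05 and 1.14 times the reactant ion drift time.

Second, and most important, challenge the assignment. Measure a similar flour ferment with little yeast and equal or greater assayed acid, or spike the starter while holding its pH constant. Do the peaks appear or increase? They may, especially in a very sour dough or on a sensitive instrument. If they do not, acid is a poor explanation.

Third, in that event, pencil in ethyl acetate or diacetyl only where your own standards agree. State the overlap and use the kit for the acid.

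Fourth, compare with GC-MS where available. Remember that starting above m/z 47 to dodge ethanol sacrifices 43 and 45 for the acid and 43 for the ester. Diacetyl is easier to verify.

Fifth, if there is overlap and your hardware allows, examine 50 ppm acid mixed with 0.1 ppm diacetyl throughout drift tube temperatures of 60 to 140 °C. Diacetyl moves to relatively shorter drift times and may cross more than one acid peak, and a mixed dimer can appear. Since noise increases with temperature, settle on the lowest that separates them, which may be around 120 °C. Otherwise, use a polar column.

Sixth, measure the standards again at your final settings, and demonstrate separation in an ethanol-rich starter, examining the ester separately. Then you can answer the bakers.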